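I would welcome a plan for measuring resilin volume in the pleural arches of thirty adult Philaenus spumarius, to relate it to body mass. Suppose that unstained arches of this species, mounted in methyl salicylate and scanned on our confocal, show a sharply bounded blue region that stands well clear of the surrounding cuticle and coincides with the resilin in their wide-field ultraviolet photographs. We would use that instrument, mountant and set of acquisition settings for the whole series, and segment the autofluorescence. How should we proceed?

Proceed with autofluorescence. The usual concern in adult froghopper arches is that chitinous cuticle fluoresces blue at 405 nm, so blue colour alone cannot tell you which material you are seeing. Where a scan cannot separate the two, the resilin should be stained with Acridine Orange. In the case you describe, however, the unstained scan clearly outlines the same region as wide-field ultraviolet, on your own microscope and in your final mountant. That agreement identifies the region as resilin, whatever the reason for your good contrast.

1. Weigh each insect before dissection, and take the arch from the same side every time.
2. Free it of muscle using 0.5 mg/ml hyaluronidase/trypsin at 37°C for five hours. Do not substitute collagenase or proteinase K, as either would digest the material you want to measure.
3. Take a wide-field ultraviolet photograph through a DAPI set, with 352–402 nm excitation and 414–477 nm emission, as the record of that specimen's resilin outline.
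4. Pass the arch through ethanol and mount it in methyl salicylate, with enough space under the coverslip to avoid squashing it.
5. Scan its entire depth with the laser power, detection band, gain and offset that give the matching outline. Keep them fixed across the series, and record the voxel dimensions.
6. Set a segmentation rule that follows the sharp boundary and excludes the dimmer cuticle around it. Apply that rule to all thirty stacks, ideally without knowing the insects' masses.
7. Multiply the number of selected voxels by the volume of a single voxel to obtain each arch's resilin volume.

In your methods, give the settings and show a confocal projection beside its ultraviolet photograph, so that readers can see the basis for the identification. Run all thirty arches unstained and plot their volumes against body mass.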